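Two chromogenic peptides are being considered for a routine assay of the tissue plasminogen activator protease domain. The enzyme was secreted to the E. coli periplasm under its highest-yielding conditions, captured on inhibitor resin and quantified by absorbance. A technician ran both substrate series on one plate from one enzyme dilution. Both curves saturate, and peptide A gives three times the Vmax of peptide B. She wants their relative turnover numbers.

Divide one Vmax by the other. Each arises as Vmax = kcat × f × E, where E is total enzyme and f is its active fraction. Hence Vmax(A)/Vmax(B) equals kcat(A)/kcat(B) whenever f × E is shared.

Between preparations made with different codon usage or expression temperatures, that equality is unsafe: apparent kcat can shift severalfold despite inhibitor purification. Here a single dilution supplied every well, so f and E cancel. The usual calculation holds, and peptide A is turned over three times as fast.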